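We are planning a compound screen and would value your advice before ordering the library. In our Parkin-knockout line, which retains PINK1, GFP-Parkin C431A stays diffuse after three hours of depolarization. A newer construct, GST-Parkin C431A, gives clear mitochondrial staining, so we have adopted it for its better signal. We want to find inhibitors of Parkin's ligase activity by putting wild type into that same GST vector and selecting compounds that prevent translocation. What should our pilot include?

Change the reporter first, because your dead mutant shows that a perfect catalytic inhibitor could be missed. GST forms dimers, allowing Parkin to collect on existing phospho-ubiquitin without making more docking sites. Blocking catalysis would therefore leave visible translocation. Screen with GFP-tagged wild type, which depends on that feedback, and use GFP-C431A to define full inhibition. In the pilot, run both alleles with both tags, with and without depolarization, plus GST-C431A/A320R to check that the rescue needs phospho-ubiquitin binding. Confirm hits with a direct ubiquitination assay, since blocking PINK1 also prevents recruitment.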